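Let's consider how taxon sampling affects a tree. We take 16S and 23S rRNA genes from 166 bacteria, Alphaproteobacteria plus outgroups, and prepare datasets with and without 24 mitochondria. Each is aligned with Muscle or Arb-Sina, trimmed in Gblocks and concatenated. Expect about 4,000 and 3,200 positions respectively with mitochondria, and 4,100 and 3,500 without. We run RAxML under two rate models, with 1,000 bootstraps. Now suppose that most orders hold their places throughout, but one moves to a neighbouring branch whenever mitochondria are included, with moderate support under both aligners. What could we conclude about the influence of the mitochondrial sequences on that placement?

We change two things when we add mitochondria: the taxa in the tree, and the columns that survive Gblocks. So let's ask whether losing characters could move the order by itself.

With Muscle we go from 4,100 positions to 4,000, a loss of about 2.5%. With Arb-Sina we go from 3,500 to 3,200, about 9%. Now we line them up by length. The order moves at 4,000, stays put at 3,500, and moves at 3,200. Its position follows the mitochondria, and a difference of 600 to 800 columns between aligners leaves it unchanged. A simple shortage of characters fits that pattern poorly.

Could the particular columns matter? These are net counts, and both filters might discard the same few decisive sites. But those sites would have to be concentrated in the small set lost on adding mitochondria, while the much larger differences between aligners had no effect. That is possible, but less likely than a direct effect of 24 divergent sequences on the reconstructed ancestral states and model parameters. We can check cheaply by deleting the mitochondrial rows from the already trimmed alignment and rerunning it, expecting the order to return to its original place.

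We should also ask whether the move is an improvement. Added taxa can break up long branches, but mitochondria are fast-evolving and often AT-rich, so they can also introduce attraction artefacts. Moderate support under two aligners cannot distinguish these outcomes, since both use the same kind of substitution model.

We can therefore conclude that this order's placement is sensitive to including mitochondria, most likely through the sequences themselves rather than the extra trimming, while the other orders are stable to this change. We would report both positions and treat that node as uncertain, without claiming that either tree has the correct one.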